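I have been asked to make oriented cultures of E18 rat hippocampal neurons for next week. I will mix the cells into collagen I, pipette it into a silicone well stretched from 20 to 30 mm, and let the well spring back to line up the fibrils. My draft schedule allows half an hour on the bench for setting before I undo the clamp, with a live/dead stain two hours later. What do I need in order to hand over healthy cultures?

That half hour has to go. After such a hold at 50% stretch, most of these neurons stain live at two hours, but few reach day 3, so my stain would pass a failing culture. Unclamping at about five minutes, when short fibrils have formed in still partly liquid collagen, gives both alignment and survival. I will do that, finish gelation for 30 minutes at 37 °C, and add medium. I will judge health on day 3 by live/dead staining and a metabolic assay, against an unstretched gel held only five minutes.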